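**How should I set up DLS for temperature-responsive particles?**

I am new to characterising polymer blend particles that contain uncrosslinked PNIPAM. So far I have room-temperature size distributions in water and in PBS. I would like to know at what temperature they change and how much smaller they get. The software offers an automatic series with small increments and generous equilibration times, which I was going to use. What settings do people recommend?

Your two questions need two runs. The size these particles reach depends on how rapidly you take them through the transition, and in water it stays put afterwards. A leisurely automatic series can therefore make a strongly responsive sample look almost inert.

To find how much they shrink, measure five times at 25 °C and go straight to 60 °C at no less than about 10 °C/min. Let the sample settle for half a minute and measure five times again. Cycle three to five times at a fixed concentration, checking that the cold distribution comes back. The percentage reduction is 100×(1 − hot diameter/cold diameter).

To find where they change, step by single degrees from 30 to 36 °C, then visit 38, 40 and 60 °C. This run will probably end at a bigger size.

PBS can cause hours of aggregation, so read promptly without waiting for a plateau, and compare with water. Cooling may not readily reverse it. Always state the achieved heating rate, medium, time since heating and distribution weighting.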